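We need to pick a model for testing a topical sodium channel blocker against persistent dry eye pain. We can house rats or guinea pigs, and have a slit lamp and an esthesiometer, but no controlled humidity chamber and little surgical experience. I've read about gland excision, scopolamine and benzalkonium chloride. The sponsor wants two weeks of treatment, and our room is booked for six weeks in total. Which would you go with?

I'd use rats with one extraorbital lacrimal gland removed. It gives lasting tear deficiency and corneal hypersensitivity without a humidity chamber, and nothing else goes on the eye to interfere with your drug. The gland lies just under the skin below and in front of the ear, so removal takes about 15 minutes under isoflurane. Have your vet teach you on cadavers before the booking starts, particularly how to distinguish it from the parotid and avoid facial nerve branches.

Use week one for acclimation and baselines, operate at the start of week two, and allow two weeks for pain to develop. Treat in weeks four and five, leaving week six for washout or delays. Give the same short course of analgesia to every operated animal, including shams.

Start with 10 to 12 rats each in sham plus vehicle, excision plus vehicle and excision plus drug groups, refining that with a power calculation. Confirm hypersensitivity before randomizing, then give 5 to 10 microliters of preservative-free drops at the sponsor's intended frequency.

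Make spontaneous eye closure on masked video your primary outcome, supported by eye wipes after hypertonic saline, phenol red thread readings and fluorescein staining. A sodium channel blocker may simply numb the cornea, so use the esthesiometer to see whether relief occurs with normal touch sensation, and add a drug-treated sham group if you can. Test shortly after dosing and before the next dose to separate brief from sustained benefit.

If surgery proves impossible, use 0.1 to 0.2% benzalkonium chloride twice daily for one to two weeks, piloting the timing in your rats first. It is easy, but it damages corneal nerves, alters drug penetration and may wear off during treatment unless you keep dosing. Scopolamine better suits tear production studies, since it needs repeated injections or pumps and its central effects complicate pain behavior.

Guinea pigs are preferable mainly if you plan corneal nerve recordings. On 0.2% benzalkonium plus scopolamine, their corneas can be injured and numb around day 10, so allow three weeks for hypersensitivity and continue both agents during treatment. With acclimation, that would fill your six weeks with no slack.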